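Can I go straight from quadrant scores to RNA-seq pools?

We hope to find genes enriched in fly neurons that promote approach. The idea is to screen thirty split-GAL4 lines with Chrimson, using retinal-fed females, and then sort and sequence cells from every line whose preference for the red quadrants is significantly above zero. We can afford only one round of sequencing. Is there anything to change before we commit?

Your "approach" pool could end up full of neutral neurons, along with some aversive ones. Empty split-GAL4 controls carrying Chrimson favour red light themselves, strongly enough that most lines scoring below them remain on the positive side. Even a line at zero may be driving avoidance. No sequencing analysis will rescue pools chosen on the wrong baseline.

Make empty split-GAL4 your thirty-first genotype, crossed to the identical effector stock. Ordinary empty GAL4 won't serve, as it doesn't share the attraction. Spread the control groups through the screen in every arena you use, keeping food, age and light intensity matched.

Calculate (number in light − number in dark) / total for each group. Then test whether each line's mean exceeds the control mean, treating groups as replicates and correcting for thirty tests. Before paying for libraries, confirm candidates with another driver, inspect their expression, and run them and the control with and without retinal to see that the gap depends on it.

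Sequence only the cell types that beat empty split-GAL4 and pass those checks.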